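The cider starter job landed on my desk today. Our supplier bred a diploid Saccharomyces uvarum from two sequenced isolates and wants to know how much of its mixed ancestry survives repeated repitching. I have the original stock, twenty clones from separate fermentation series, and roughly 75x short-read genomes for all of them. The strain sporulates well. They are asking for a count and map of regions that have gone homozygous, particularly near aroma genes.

My chief worry is telling them an aroma allele has vanished when it is still present. With so many markers, some diploid genotypes will be wrong despite unique mapping and indel realignment. One set of misplaced reads can affect two or three neighbors, which would look just like a small conversion. Ordinary coverage there wouldn't reassure me about the genotype.

First I'll build a panel of SNPs that are heterozygous in the original stock and readable in all twenty clones. I'll trace same-parent homozygous runs through it and examine depth for missing segments or chromosomes. Only runs reaching ten SNPs go on the map, and I'll enforce that before merging so that weak fragments can't add up to a pass. The others go in an appendix, uncounted and without a proposed cause.

That number is borrowed, on thin evidence, from a different yeast and older software, so I need my own check. I'll have several of these clones sporulated and a whole tetrad from each sequenced. With one allele per site, spores are much easier to call. Where the clone was truly homozygous, I should see 4:0. Seeing 2:2, or a stray 3:1 from meiotic conversion, means the allele never left.

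For every run size, measured in SNPs, I'll compute the number disproved over the number examined. My working minimum becomes the smallest size with no failures there or higher. If sixty independent runs were to qualify, the 3/n rule would still allow about 5% error at 95% confidence. The same minimum then covers all twenty clones, whether or not they yield complete tetrads.

The report should show how totals shift with that minimum and explain that tracts below roughly (minimum − 1) times the marker spacing will often be missed. Any short candidate in an aroma gene gets Sanger sequencing and its own entry.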